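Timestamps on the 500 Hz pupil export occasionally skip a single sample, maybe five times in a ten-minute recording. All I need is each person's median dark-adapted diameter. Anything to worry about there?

No, that's nothing to worry about. Ten minutes at 500 Hz is 300,000 samples, so five skips amount to 10 ms of data and will have no meaningful effect on a median. You don't need to interpolate them.

Just drop blinks and invalid samples as usual, including any exported as zeros, and take the median over the period after the pupil has settled in the dark.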